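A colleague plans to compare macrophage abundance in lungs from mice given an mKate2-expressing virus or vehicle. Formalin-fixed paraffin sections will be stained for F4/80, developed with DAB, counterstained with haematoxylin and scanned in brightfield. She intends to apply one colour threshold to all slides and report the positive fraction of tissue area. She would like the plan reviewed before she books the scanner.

The plan is sound. The detail that deserves a moment's thought is mKate2, which remains fluorescent in mouse lung after formalin fixation and paraffin processing. It causes trouble when a fluorescent stain such as Alexa Fluor 594 is measured through Texas Red filters, because bright reporter cells then add to the apparent stained area.

Her measurement uses DAB in brightfield. The scanner records how a brown deposit reduces transmitted light, and the surviving fluorescence does not enter that reading. A cell will not be scored as brown just because it contains mKate2. She therefore has no reason to change the detection method or to add sections for checking fluorescent bleed-through.

Her ordinary immunohistochemistry practice is enough. She should block endogenous peroxidase, include a section without primary antibody, and keep development time and illumination the same for both groups. She can then divide DAB-positive area by tissue area for each mouse, using the common threshold she proposed. She should book the scanner and proceed as planned.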